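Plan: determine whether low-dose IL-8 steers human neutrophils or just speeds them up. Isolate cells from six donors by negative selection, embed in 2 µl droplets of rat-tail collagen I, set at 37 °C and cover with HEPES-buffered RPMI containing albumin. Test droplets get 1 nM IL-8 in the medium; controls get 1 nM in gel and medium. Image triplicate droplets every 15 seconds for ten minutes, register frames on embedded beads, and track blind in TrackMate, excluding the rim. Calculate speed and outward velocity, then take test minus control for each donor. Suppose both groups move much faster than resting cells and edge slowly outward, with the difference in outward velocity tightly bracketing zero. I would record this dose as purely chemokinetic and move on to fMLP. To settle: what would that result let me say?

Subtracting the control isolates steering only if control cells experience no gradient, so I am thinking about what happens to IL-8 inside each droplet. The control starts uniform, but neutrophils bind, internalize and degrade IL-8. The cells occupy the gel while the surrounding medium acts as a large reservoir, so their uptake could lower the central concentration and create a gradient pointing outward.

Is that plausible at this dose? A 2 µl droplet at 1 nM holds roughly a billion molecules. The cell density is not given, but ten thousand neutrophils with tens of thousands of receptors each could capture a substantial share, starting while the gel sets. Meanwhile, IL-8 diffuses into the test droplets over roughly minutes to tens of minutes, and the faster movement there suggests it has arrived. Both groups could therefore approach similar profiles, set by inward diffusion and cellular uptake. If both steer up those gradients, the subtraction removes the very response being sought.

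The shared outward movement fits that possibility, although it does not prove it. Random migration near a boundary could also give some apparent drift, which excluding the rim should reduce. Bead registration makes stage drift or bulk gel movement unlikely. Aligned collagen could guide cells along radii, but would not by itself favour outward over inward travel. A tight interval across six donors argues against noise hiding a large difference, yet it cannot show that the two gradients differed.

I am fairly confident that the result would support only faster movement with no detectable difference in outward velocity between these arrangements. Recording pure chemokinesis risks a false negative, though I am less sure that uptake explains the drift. Can I test steering without knowing the cause? Collagen might also bind IL-8, lowering its free concentration in the gel at any cell density, so I need a comparison that does not assume the control is uniform.

Before moving to fMLP, I would add two conditions in triplicate for each donor: no IL-8 anywhere, and 1 nM in the gel only, which reverses the gradient. I would subtract the IL-8-free outward velocity, which should be near zero, and use the original control for speed. If test cells move outward and reversed cells move inward, even by unequal amounts, this dose steers and the original subtraction hid it. If both drift outward alike, geometry or gel structure becomes the likelier explanation, and chemokinesis alone is more credible.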